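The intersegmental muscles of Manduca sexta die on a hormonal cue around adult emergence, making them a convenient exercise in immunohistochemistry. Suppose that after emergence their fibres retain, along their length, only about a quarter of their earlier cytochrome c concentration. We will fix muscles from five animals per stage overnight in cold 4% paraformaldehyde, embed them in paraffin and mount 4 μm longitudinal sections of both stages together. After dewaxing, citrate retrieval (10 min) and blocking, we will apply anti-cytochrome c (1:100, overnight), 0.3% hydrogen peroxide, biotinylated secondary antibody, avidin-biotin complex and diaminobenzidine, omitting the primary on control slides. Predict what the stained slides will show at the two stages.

The primary antibody binds cytochrome c, and the secondary antibody and avidin-biotin complex bring peroxidase to those sites, where it deposits brown diaminobenzidine product. Less antigen gives less deposit. The response is not strictly proportional, but a fourfold fall should be readily visible with ordinary development, especially as both stages share a slide and receive identical treatment.

A 4 μm section samples little of a muscle, so could the difference depend on where it was cut? That would require patchy loss, whereas here the concentration falls along the length of the fibres. Longitudinal sections also survey long stretches of those fibres, and five animals per stage make a consistently misleading cut very unlikely.

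Before emergence, the fibres will therefore show strong brown cytoplasmic staining, probably granular where mitochondria are resolved. After emergence, they will be markedly paler along their length, with weak residual staining. Controls lacking primary antibody should show little or no brown at either stage.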